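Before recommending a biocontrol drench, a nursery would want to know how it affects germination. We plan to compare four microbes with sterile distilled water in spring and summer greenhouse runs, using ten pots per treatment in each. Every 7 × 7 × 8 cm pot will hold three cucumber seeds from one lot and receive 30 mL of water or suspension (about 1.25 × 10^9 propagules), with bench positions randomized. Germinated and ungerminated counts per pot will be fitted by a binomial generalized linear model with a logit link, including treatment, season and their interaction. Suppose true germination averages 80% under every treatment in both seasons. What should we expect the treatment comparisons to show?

With the same true germination everywhere, we should expect odds ratios scattered around one and usually no significant treatment effect or interaction. Each treatment has 30 seeds per season, of which about 24 should germinate. The standard error of a difference between treatments is roughly 10 percentage points within a season and 7 across both, so gaps of that size will be ordinary.

Seeds sharing a pot also share its moisture, which could make counts vary more than the binomial model allows and narrow the intervals unduly. With only three seeds per pot, however, the correlation would have to be strong to matter. A correlation of 0.1 multiplies the variance by 1.2 and the true standard error by only about 1.1. One seed lot, identical pots and equal volumes give little reason to expect much more, and randomization spreads bench effects across treatments.

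The straightforward expectation holds: germination near 80% throughout, with confidence intervals for the comparisons with water generally including no effect, and only an occasional significant result by chance.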